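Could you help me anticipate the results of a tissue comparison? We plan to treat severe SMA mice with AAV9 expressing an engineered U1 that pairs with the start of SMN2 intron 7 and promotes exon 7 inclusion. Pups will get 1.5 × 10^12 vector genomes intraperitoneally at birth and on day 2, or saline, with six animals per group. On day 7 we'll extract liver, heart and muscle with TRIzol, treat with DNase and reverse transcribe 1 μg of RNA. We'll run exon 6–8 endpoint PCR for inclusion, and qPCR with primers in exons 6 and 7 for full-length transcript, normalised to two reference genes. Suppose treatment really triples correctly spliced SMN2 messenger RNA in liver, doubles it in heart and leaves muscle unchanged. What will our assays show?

Let's follow one SMN2 transcript from the gene. It can skip exon 7, include it correctly, use a cryptic donor 23 nucleotides downstream, or retain intron 7. The last two matter because both can contain exon 6 joined to exon 7, so our qPCR would count them as full length.

How much could they add? To turn a true threefold rise into fourfold, treatment would have to create mis-spliced RNA equal to the entire starting pool of correct message. But our U1 pairs at the start of intron 7, reinforcing the intact natural donor, which should remain strongly preferred. Better recognition there should also generally help intron removal. We therefore expect these products to be minor.

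Next we extract. TRIzol recovers nuclear as well as cytoplasmic RNA, so some incompletely spliced precursor comes along and could slightly compress the fold change. DNase removes genomic and vector DNA, and the long intron 6 keeps genomic DNA out of a short qPCR product anyway. Reverse transcription should copy the same target similarly in both groups, and the reference genes correct for input within each tissue.

Then we amplify. Exon 6–8 PCR gives included and skipped bands 54 bases apart. Cryptic splicing would add a band 23 bases above the included one, visible on a good gel, while the longer retained product would amplify poorly and need an intron-specific assay. Endpoint PCR may somewhat favour the skipped band, and we need human-specific primers. If our strain carries an SMNΔ7 cDNA transgene, that will also swell the skipped band and lower apparent inclusion.

So we expect qPCR to show about threefold in liver, twofold in heart and no change in muscle. Endpoint inclusion should follow the same order: for illustration, a 10% baseline would become roughly 30%, 20% and 10% if total transcript stays steady. Sequencing the included band will confirm the junction.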